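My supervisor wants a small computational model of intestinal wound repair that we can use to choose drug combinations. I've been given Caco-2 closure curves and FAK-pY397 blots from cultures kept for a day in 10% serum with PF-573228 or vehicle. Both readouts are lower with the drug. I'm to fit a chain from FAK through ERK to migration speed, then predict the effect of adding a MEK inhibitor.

A quick fit would force ERK down with FAK, possibly building the wrong sign into every combination prediction. In Caco-2 cells, this inhibitor can increase phospho-ERK within an hour and sustain that through 24 hours, despite lower pY397 and slower closure. Some other systems show a decline or no shift, so I need our own measurements.

Before fitting, I'll blot both kinases at one and 24 hours, divide treated phospho/total by same-time vehicle phospho/total, and test both directions. If ERK rises, I'll drop the simple chain and let the drug affect ERK and speed separately.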